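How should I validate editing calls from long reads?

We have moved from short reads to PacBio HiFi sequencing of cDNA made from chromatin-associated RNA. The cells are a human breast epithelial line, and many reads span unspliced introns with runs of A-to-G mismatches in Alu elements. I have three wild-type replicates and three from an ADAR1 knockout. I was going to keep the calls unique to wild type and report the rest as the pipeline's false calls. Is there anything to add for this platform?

Best answer: Two enzymes edit repeats in nuclear RNA, whichever instrument reads it. With ADAR1 deleted, ADAR2 can still deliver close to half of the clustered Alu editing level, even in non-neural cells. That activity touches most edited transcripts and is concentrated in introns, so your subtraction could report plenty of real editing as error.

1. Add an ADAR1/ADAR2 double knockout, prepared and sequenced like your other samples. This is the change that matters most.

2. Find clusters in the combined wild-type reads. Merge regions of one mismatch type within 100 nucleotides, initially requiring five sites. Include T-to-C with A-to-G if you ignore strand. Real isolated sites will need separate evaluation.

3. Send C-to-T and G-to-A through the same pipeline as noise controls. Adjust your cutoffs so that they make up just a few percent of what you keep.

4. In all three genotypes, tally E = G/(A+G) over the reference adenosines of those fixed regions. Mark low-coverage regions unevaluable, which may be common at long-read depths.

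5. Accept a cluster when 1 − E(double)/E(wild type) is at least 0.85, however strong it looks without ADAR1. Call it false if the double knockout leaves it essentially unchanged. Anything between is ambiguous.

6. Use your single knockout to obtain the ADAR1-dependent share, [E(wild type) − E(single)]/[E(wild type) − E(double)], for introns and untranslated regions separately. The remainder is what ADAR2 manages alone, which need not equal its contribution in normal cells.

7. Repeat discovery within each knockout, because accepted clusters lack double knockout signal by definition. The excess of editing-type transitions over controls should vanish in the double. Its size in the single shows how much editing survives.

Do run that last check. Evidence for a large residual is limited and labs disagree, and mature mRNA or cells with little ADAR2 may retain far less.

If you cannot get the double knockout, describe reproducibly reduced calls as ADAR1-dependent. Leave persistent ones unresolved unless genomic variants or misalignment explain them. Then bound precision by counting unresolved calls first as false and then as true.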